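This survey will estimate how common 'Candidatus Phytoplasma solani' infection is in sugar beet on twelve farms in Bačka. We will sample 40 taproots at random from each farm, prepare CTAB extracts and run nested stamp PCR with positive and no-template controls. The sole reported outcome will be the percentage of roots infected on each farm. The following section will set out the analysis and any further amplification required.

Infection will be scored directly from the stamp results. Extra amplification is needed when beets are typed at tuf, because the standard nested tuf assay is weak or blank in nearly half of infected sugar beet taproots from this region, and those samples require fusAF1/tufBR1 followed by fusAF2/tufBR1. Our outcome uses no tuf result, so those failures cannot alter it. For runs with valid controls, we will divide each farm's stamp-positive count by the 40 roots tested and report the percentage with a binomial confidence interval.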